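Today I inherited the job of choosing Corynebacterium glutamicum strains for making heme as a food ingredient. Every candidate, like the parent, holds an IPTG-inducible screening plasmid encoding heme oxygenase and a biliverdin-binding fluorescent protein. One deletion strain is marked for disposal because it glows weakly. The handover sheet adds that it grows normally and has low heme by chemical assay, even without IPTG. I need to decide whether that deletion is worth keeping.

I should keep it until I have tested it without the plasmid. The no-IPTG result looks reassuring, but those cells may still make enough heme-degrading enzyme to affect candidate and parent unequally. Chemistry would simply confirm that altered state. I could be discarding a strain that otherwise accumulates extra heme.

I will grow matched replicates of both strains as plasmid-free, uninduced and induced cultures, then determine heme chemically per gram of biomass. Of the three candidate/parent ratios, only the plasmid-free one tells me whether the deletion itself helps.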